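Counting viral reads of 21–23 nucleotides is supposed to measure a cell's antiviral interfering RNAs. With the virus LCMV, other fragments, probably from messenger RNA ends, stray into that window and raise the total. An extra G at their start gives them away, although their length does not.

Similarly, the fast gel band used to follow lipid attachment to the protein LC3B can include a soluble reaction intermediate, which is exposed when the membranes are pelleted. Both measurements flatter the desired product until some second property is examined.

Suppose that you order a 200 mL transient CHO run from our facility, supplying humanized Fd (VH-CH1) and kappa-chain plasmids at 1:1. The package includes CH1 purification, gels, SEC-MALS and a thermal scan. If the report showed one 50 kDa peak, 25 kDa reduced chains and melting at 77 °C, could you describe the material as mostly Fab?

Our peak is a size window too. Paired Fd chains would enter it just as the stray RNAs and the LC3B intermediate enter theirs, and your active concentration would be lower than the label says.

Some humanized heavy chains avoid BiP, the chaperone that normally holds them back, and are secreted as stable, disulfide-linked homodimers even alongside light chain. Fd dimers pass every test in this package, including the thermal scan, so the report could not show that Fab predominates.

Please request non-reduced intact LC-MS, giving us the calculated Fd–light, Fd–Fd and light–light masses. An Fd-only transfection, purified identically, can reveal susceptibility and supply a standard, but cannot measure your batch's contamination. Until pairing is measured, write "consistent with Fab, Fd homodimer or a mixture".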